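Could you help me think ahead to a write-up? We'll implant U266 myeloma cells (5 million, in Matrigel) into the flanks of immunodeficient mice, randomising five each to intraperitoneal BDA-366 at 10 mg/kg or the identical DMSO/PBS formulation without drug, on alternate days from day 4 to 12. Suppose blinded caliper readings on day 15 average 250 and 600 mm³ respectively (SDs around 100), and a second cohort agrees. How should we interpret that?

You could conclude that BDA-366, at this dose and schedule, reproducibly inhibits early U266 xenograft growth, with mean tumour volume about 58% lower than in vehicle controls on day 15.

The 350 mm³ difference is large relative to the scatter. With five mice per group and SDs near 100, its standard error is about 63 mm³, giving a 95% confidence interval of roughly 200 to 500 mm³ and p around 0.001 or below. Randomisation, blinded measurement and agreement in a second cohort make chance or observer bias very unlikely explanations.

Could the repeated DMSO injections have affected growth? Both groups receive the same formulation on the same five days, so any solvent effect is shared, and the gap between them reflects adding the drug.

In the write-up, give the vehicle composition and show individual tumour volumes and the effect size for each cohort. Since dosing starts on day 4, while the tumours are still establishing, "inhibited tumour growth relative to vehicle" is the right description.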